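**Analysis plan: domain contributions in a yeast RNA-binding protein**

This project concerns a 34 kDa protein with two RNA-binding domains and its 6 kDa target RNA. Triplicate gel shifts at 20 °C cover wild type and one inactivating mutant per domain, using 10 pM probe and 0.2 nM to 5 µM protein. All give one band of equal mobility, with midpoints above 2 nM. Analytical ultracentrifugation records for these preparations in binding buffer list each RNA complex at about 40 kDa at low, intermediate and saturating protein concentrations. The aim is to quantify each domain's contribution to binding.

**Rationale.** A mutant's affinity reports a domain's contribution only when the mutant and wild-type complexes have matching stoichiometry. This can fail in self-associating proteins, where disabling one domain may yield multimers that appear as a single slow band and grow with protein concentration. In this project, every complex has the mass of one protein plus one RNA throughout the titration. The complexes are therefore all 1:1, and the standard affinity comparison will proceed without further sizing or additional constructs.

**Procedure.**

1. Bound and free signals will be measured in each lane after local background subtraction. Fraction bound will be calculated as bound/(bound + free).

2. Each titration will be fitted separately to f = A[P]/(Kd + [P]), where A is the plateau. Total protein will stand in for free protein because the probe concentration lies far below every midpoint.

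3. Residuals and plateaus will be inspected as routine checks of fit. If a curve does not approach saturation, its Kd will be reported as poorly constrained.

4. The three estimates of ln Kd for each variant will be averaged, and their standard error will be calculated.

5. Each domain's contribution will be calculated as ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], with RT = 0.583 kcal/mol. A tenfold loss of affinity thus corresponds to about 1.3 kcal/mol.

6. The uncertainty in ΔΔG will be RT times the square root of the sum of the squared standard errors for mutant and wild type.

**Reporting.** A table will give Kd, ΔΔG and their uncertainties, and will cite the existing masses as support for the 1:1 model. Each ΔΔG will be interpreted as the binding energy lost when that domain's RNA contacts are disrupted in the intact protein. The conclusions will apply to this RNA, buffer and temperature.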